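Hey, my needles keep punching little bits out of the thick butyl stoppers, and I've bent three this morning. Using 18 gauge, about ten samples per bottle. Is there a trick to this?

Switch to 23 gauge, 1 inch needles, since 18 gauge readily cores butyl. The bending usually comes from forcing a long or blunted needle through dry rubber.

- Wet the stopper with 70% ethanol, and use a fresh needle each time.
- Start bevel up at 45 to 60 degrees, then bring the needle upright as the tip enters, so it cuts a slit.
- Push slowly along the needle's axis, with the bottle in a rack and your other hand clear.
- Pick a new spot near the centre for each sample. Ten punctures is fine.

If 23 gauge clogs or flexes, try 21 or 22, and if coring persists, use Huber point needles. Retire the cored stoppers, as they may leak air.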